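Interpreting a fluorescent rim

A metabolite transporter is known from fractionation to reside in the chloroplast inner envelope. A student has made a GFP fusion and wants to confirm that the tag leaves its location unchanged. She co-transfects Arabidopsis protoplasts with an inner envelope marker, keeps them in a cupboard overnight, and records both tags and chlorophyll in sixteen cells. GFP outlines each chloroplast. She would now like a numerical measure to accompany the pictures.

Each pixel reports where fluorescent protein has accumulated by the time of imaging. Two labels in the same compartment therefore brighten and dim together. For GFP intensity G and reference intensity R, subtract each channel's mean to obtain g and h respectively. Their Pearson correlation is

r = Σ(gh) / √(Σg² × Σh²).

This identifies a destination only if the protein has finished traveling. A thylakoid membrane protein must be imported and then delivered across the stroma, and darkness can stall the second step. Its correlation with chlorophyll may then mislead, which is why such proteins need paired light and dark incubations.

This transporter resides in the inner envelope. Its route includes no thylakoid delivery, and import continues in darkness, so the cupboard incubation serves and the existing images can be analyzed.

Calculate r against the envelope marker and against chlorophyll for each cell, then report the means and spreads. A shared rim should give a high marker correlation, roughly 0.8, and a much lower chlorophyll correlation. That pattern supports normal localization of the tagged transporter.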